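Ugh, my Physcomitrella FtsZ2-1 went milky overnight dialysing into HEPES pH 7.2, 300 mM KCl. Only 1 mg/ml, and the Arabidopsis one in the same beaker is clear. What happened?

Most likely it has aggregated because that buffer doesn't suit it. Physcomitrella FtsZ2-1 tends to precipitate at neutral pH and in high salt, whereas Arabidopsis FtsZs tolerate conventional buffers.

Spin it cold for 10 minutes at 20,000 g and run both fractions on a gel, since some may still be soluble. Keep the pellet, and consider these causes in order:

1. The pH is too low and the salt too high. I'd use 25 to 50 mM glycine pH 9.5, 50 to 150 mM KCl, 1 mM magnesium chloride and 5% glycerol from lysis onward, with 0.5 mM GDP to stabilise it during any tag cleavage. Adjust the pH with KOH, since sodium inhibits its activity.
2. The construct is only marginally soluble. Suspect this if it retains transit peptide or you cleaved a tag in the bag. Remove the first 42 residues, the predicted transit peptide, or leave the tag on.
3. It has assembled into bundles, which is plausible mainly if GTP, magnesium or calcium was present. Resuspend some pellet in cold buffer with 5 mM EDTA and no nucleotide. Clearing suggests assembly and recoverable protein, whereas aggregate stays cloudy.

The best buffer may depend on your construct, so before the next prep, test small portions of the supernatant overnight at pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM. Spin and measure what stays soluble. Then exchange into the winner on a desalting column and freeze aliquots the same day. If nothing stays clear, move to an MBP fusion.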